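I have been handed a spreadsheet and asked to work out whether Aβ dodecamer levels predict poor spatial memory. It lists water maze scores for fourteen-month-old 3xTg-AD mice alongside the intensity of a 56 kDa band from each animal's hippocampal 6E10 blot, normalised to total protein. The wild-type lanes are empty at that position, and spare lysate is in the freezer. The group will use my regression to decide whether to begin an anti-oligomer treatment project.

These mice make human tau as well as human APP, and none of the control lanes separates the two. Tau-only brain can yield a roughly 55 kDa band with 6E10. If my predictor really measures tau, it could track memory loss convincingly and send us after the wrong target.

Before fitting anything, I will rerun the spare lysates beside age-matched, identically extracted hippocampus from a P301L tau-only line such as rTg4510. I also want APP-only, wild-type and synthetic Aβ lanes, plus duplicate blots for secondary alone and total human tau. An empty control lane means little if it has less tau than our samples.

If the tau-only lane shows a primary-dependent band that comigrates with tau, I cannot use this column as an Aβ measurement yet. Subtraction will not rescue it, because the lines express different amounts of tau.

Cross-reaction is an unconfirmed explanation resting on one other tau line. I will test it with tau versus mock immunodepletion and Aβ40 or Aβ42 end-specific antibodies before advising on the treatment project.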